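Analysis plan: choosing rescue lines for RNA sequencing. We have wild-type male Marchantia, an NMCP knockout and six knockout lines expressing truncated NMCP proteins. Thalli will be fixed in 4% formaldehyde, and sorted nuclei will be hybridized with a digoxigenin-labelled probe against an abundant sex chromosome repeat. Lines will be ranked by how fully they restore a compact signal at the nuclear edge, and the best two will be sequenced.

The 4% fixation puts the ranking at risk. Formaldehyde that suits wild type can erase even an abundant repeat's FISH signal in NMCP knockouts, so a poorly rescued line might be scored only on its most normal nuclei. We will instead start at 0.1%, piloting 0.3% and 1% alongside it in knockout and wild type, because support for 0.1% is only qualitative. All lines will receive one concentration giving high, comparable detection, intact DAPI outlines and a compact, peripheral wild-type signal. Each line's detection rate will be checked before ranking.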